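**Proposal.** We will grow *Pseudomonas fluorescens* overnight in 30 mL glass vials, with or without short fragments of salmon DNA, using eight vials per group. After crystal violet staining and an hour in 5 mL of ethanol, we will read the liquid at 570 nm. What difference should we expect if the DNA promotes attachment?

**Review.** Possibly very little. You measure only what leaves the vial, and whenever release depends on the material being compared, the sample that holds on hardest is undercounted. Filtering wound fluid in urea alone similarly understates its variety of peptides, probably because some stay stuck to proteins or the filter.

Some biofilms of this species keep more dye through ethanol when grown with short DNA, and yours might too. Your groups could agree precisely despite a real increase in staining, and you would dismiss an active additive.

Please keep the drained vials and give every one, including controls, 5 mL of 10% acetic acid for an hour. Read this at 570 nm against acetic acid, and report both fractions before accepting that the groups are alike.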